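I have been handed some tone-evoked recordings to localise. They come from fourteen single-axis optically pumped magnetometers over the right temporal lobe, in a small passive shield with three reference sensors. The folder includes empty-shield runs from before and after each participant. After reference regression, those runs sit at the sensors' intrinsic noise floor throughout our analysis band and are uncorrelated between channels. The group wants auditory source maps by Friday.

Ordinarily I would regress out the references and invert, which falls short when strong shared interference remains. In that case, homogeneous field correction can repay the loss of half the amplitude by removing proportionally more noise. But my regressed empty-shield runs contain only independent sensor noise, so there is no uniform residue to remove. The projection would take away part of the auditory field for almost nothing. I will stay with filtering, bad-channel rejection, reference regression, epoching and minimum-norm estimation with the ordinary lead field.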